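An inducible gene is meant to let a botanist compare the same cells with and without its product. Yet an estradiol-controlled gene for making the hormone auxin can leak enough to promote callus, a mass of dividing tissue, before any estradiol arrives. With the baseline already raised, induction looks useless.

Retinal physiologists use a drug cocktail to silence signals from rods and cones. The pathway reporting darkness can keep working, probably because one receptor type is incompletely blocked, and its signal may be credited to another light sensor. In both fields, something counted as zero is still active enough to matter.

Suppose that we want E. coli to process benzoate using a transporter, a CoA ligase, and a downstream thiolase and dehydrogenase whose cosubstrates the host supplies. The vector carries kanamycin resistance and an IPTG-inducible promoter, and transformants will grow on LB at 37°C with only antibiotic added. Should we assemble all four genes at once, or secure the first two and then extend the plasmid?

The stepwise route passes through half a pathway, whose harmlessness depends on its being idle. But a reduced activity is still an activity, and a sensitive system will register it. The promoter can leak as the auxin gene does. Withholding benzoate, like drugging the retina, may also leave some input, since yeast extract contains traces of benzoate derivatives.

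The sensitivity here probably comes from the small CoA pool. E. coli cannot metabolize benzoyl-CoA, so even slow synthesis could exhaust it. Cells with the correct intermediate would disappear, and the assembly reaction would take the blame.

Choose the four-gene assembly. Transporter plus ligase can be unclonable even uninduced, whereas including the thiolase and dehydrogenase, which make more readily hydrolyzed thioesters, can rescue cloning. They need only keep pace with a trace flux. Put all four on one plasmid, then confirm uptake and thioester formation in the recovered clones, because losing either function could also let a cell survive.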